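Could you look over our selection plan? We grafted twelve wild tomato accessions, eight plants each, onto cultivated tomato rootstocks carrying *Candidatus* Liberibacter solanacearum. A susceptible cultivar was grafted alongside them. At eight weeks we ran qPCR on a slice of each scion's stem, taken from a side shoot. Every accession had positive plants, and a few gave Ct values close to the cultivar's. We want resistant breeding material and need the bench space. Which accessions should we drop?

The usual approach is to drop the accessions with the lowest stem Ct, but that could cost you resistant material. Each scion shares phloem with an infected rootstock that may keep supplying bacteria, and qPCR counts those cells whether they are alive or dead. In citrus with a related bacterium, stems can test positive right to the tip, occasionally as strongly as susceptible controls, while leaves stay negative and budwood transmits nothing. Sampling higher or demanding a stronger signal therefore won't settle it.

Keep all twelve for now, and put the susceptible cultivar through each of these steps.

1. Confirm infection in every rootstock, since an unchallenged scion tells you nothing.
2. Test leaf midribs and young leaves on several dates, keeping stem tissue out of those tubes. This is the most important information you lack.
3. Graft shoot tips onto healthy susceptible tomatoes, saving part of each piece for qPCR. Test the recipients' own new leaves repeatedly.
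4. If space allows, root cuttings and test the leaves they make afterward. Start soon, because a collapsing rootstock can kill even a resistant scion. Record failed grafts and cuttings as missing.
5. Once propagation is finished, cut each scion back to a low node above the union and test its new leaves. Regrowth draws bacteria upward, making this a demanding challenge.

Drop accessions with reproducible leaf infection or transmission comparable to the cultivar's. Keep those whose leaves, regrowth, and recipients stay negative while the controls turn positive. If their stems remain positive, describe them as apparently resistant, with bacterial DNA in stems, and continue testing.

I am extending limited citrus evidence to tomato, so use Ct cutoffs validated for your assay and let the controls establish how long to wait. Even a clean outcome leaves low-level infection possible and field performance unknown.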